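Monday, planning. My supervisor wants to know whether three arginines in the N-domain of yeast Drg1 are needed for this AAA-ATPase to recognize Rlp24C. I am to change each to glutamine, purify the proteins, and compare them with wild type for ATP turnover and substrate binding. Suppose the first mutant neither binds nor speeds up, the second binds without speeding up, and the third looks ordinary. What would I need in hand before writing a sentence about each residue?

I would need each result from two kinds of preparation. With Drg1, including ADP during purification changes which mutants look defective. My first mutant could be inert when made without nucleotide, yet bind Rlp24C and respond to it when made with ADP. My ordinary third mutant could have a raised basal rate that appears only in the ADP preparation. It is tempting to think that assay ATP levels everything, but five minutes at 1 mM does not remove the binding difference.

The cause is unknown. ADP might remain bound, a fragile mutant might misfold without it, or some might carry over and act in the assay. The same plan exposes the discrepancy in all three cases.

First, I will divide the cells for each of the four proteins before lysis. One half goes through nucleotide-free buffers, and the other has 1 mM ADP in every purification buffer. That makes eight purifications per round. No mutant gets skipped, since a defect that persists in one says nothing about the others.

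Second, I will measure ATPase activity with and without Rlp24C for every preparation, using at least two biological replicates, each in triplicate.

Third, I will follow binding and dissociation by surface plasmon resonance, with 1 mM ATP in both the preincubation and the running buffer. This tells me whether an unstimulated mutant cannot bind or binds and fails to let go, which matters for my second case.

Fourth, I will compare each mutant only with wild type from the same buffers. Purification with ADP lowers the wild-type binding signal, so a mismatched reference would distort the comparison.

Finally, each sentence I write will name the purification condition. Where the two disagree I will give both, because these assays do not choose the one that represents the cell. Today I will order ADP and reserve column time for two rounds of eight.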